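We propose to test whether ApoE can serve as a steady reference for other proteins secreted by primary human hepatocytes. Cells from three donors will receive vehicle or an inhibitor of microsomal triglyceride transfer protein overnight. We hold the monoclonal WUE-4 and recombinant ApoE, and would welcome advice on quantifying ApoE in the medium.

Review: A single antibody would be judging a protein whose state the treatment may change. When a recognition site is altered, signal falls with no loss of material. Malaria parasites in mosquito guts can become invisible to one antibody after fixation, probably for this reason.

Here the alteration comes from the cells, since this inhibition increases ApoE sialylation. A steady reference could appear to fall, or a rising one appear steady.

WUE-4 under-detects sialylated ApoE even on denaturing blots, although the mechanism is unsettled. Please divide every medium, vehicle included, between neuraminidase and mock digests, for an hour at 37°C before adding sample buffer. Run each pair on one gel, confirm that the upper bands collapse, and judge stability from digested signals within the linear range.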